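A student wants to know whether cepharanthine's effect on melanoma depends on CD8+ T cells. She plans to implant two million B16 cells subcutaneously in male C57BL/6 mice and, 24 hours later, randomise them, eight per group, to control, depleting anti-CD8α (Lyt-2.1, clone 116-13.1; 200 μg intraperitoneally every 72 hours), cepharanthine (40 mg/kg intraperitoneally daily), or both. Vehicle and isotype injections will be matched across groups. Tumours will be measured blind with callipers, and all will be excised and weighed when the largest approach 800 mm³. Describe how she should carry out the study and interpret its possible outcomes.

Let's imagine that we finish with tidy controls, and cepharanthine shrinks tumours equally well with or without anti-CD8. We would be tempted to say that CD8+ T cells are unnecessary. Working backwards, though, none of our vehicle or isotype controls shows that those cells ever disappeared.

So we look at what the antibody binds. Mouse CD8α has two allelic forms, Lyt-2.1 and Lyt-2.2. Clone 116-13.1 recognises Lyt-2.1, found in strains such as CBA and DBA/2, but C57BL/6 mice carry Lyt-2.2. We should therefore expect essentially no depletion, and raising the dose won't help. Even if the drug depended entirely on CD8+ T cells, the antibody group would resemble the control and the combination would resemble cepharanthine alone.

With a suitable antibody, we might also worry about removing CD8α-positive dendritic cells. That is a smaller concern, since their main relevant job is priming CD8+ T cells, and we could follow up with anti-CD8β if needed.

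She should therefore switch to a clone that depletes in C57BL/6, such as 2.43 or YTS 169.4, with its matching isotype. We can keep the four groups and 200 μg every 72 hours, ideally randomising earlier and starting depletion a day or two before implantation. We should confirm well over 90% depletion in blood early on, and check spleen and tumour at the common endpoint, staining CD3 and CD8β with reagents that the injected antibody doesn't mask. Then we compare the drug's proportional effect on growth and final weight in depleted and intact mice, testing the interaction. Loss of benefit supports CD8 dependence, a reduced benefit suggests partial dependence, and an undiminished benefit suggests other mechanisms. Faster growth with depletion alone shows baseline CD8 restraint, while no drug effect in intact mice leaves dependence untestable. With the original antibody, none of these conclusions about CD8 would follow.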